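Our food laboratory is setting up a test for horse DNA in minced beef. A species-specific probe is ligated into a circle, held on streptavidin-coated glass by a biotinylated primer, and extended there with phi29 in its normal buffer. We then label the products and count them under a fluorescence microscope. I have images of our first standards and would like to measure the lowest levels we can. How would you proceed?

The usual route is to tune the image threshold and fit a standard curve, but no threshold will make these products count reliably. Normal buffer leaves them smeared over the coated glass, so weak ones vanish and those with several peaks register repeatedly.

Rerun your standards with 15% PEG 4000 in the amplification. Each captured circle should then give about one bright, round spot, which keeps its shape after washing. Expect far fewer spots if you substitute compaction oligonucleotides, and no gain from using both.

Mix 27.75 µl water, 15 µl 50% PEG 4000, 5 µl 10× phi29 buffer, 1.25 µl 10 mM dNTPs and 1 µl polymerase at 10 U/µl. Incubate on the captured circles in a sealed, humid chamber at 37 °C for two hours. Wash twice, label, and count three or more fields.

The best concentration is established for only one kind of slide, so try 0, 10, 15 and 20%, judging number, brightness and roundness. Check that counts fall in proportion to dilution, and calibrate ligation and capture losses with known amounts of horse DNA.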